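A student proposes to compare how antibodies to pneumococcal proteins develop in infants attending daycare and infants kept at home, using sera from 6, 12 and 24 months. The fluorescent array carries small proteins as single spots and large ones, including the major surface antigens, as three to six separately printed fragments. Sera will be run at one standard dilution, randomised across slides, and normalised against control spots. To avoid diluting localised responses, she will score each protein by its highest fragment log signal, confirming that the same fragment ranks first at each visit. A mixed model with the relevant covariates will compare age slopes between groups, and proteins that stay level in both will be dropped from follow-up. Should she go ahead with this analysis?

The consequential step is discarding proteins that stay level, so it matters what could produce a flat line while antibodies are really developing. Slide differences are an unlikely cause, given randomisation and normalisation. Taking a maximum favours proteins with more fragments, but a roughly constant advantage should have little effect on age slopes within a protein. Switching between fragments could conceal change, although her ranking check addresses that.

What if the same fragment wins every time because it is already at the top of the assay's range? At a single dilution, strong responses can saturate the spot or the scanner, and choosing the brightest fragment selects the measurement most exposed to this. Antibody could rise severalfold while the score barely moves. The ranking check would pass perfectly, and neither logarithms, control spots nor the mixed model would recover the missing increase. If daycare infants reached that ceiling earlier, their slope could even look shallower despite a stronger response.

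Would infant sera be strong enough? For many proteins, probably not. However, pneumococcal colonisation often starts early, some maternal antibody can remain at six months, and the major surface antigens are generally very immunogenic. Those are the very proteins being scored by their maximum. I cannot say that saturation occurs here, but nothing described distinguishes it from stability.

The other fragments offer a clue, since a weaker one climbing beneath a flat leader would show that the response is developing. That would matter even if the leader were steady because of cross-reactive binding. Dilution supplies the direct test, because saturated samples that look alike should separate when diluted if their antibody levels differ.

I am fairly sure she should not apply the dropping rule as written. She should first titrate a few bright sera spanning the ages and both groups, and rerun affected measurements at a dilution where signal tracks concentration. She can then fit her model, dropping a protein only when all its fragments stay level within that working range.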